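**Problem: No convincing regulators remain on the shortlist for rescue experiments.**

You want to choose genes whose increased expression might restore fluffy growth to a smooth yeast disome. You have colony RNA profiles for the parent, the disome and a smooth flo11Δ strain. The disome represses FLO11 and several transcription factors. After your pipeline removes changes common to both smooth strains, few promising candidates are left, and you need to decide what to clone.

**Likely cause:** The usual filter discards everything shared with flo11Δ as a consequence of smoothness, which can throw away the regulators you want. Deleting FLO11 affects many genes and represses its own activators TEC1 and MGA1. Loss of structure by itself may do very little to expression.

**Remedy:** Rebuild the filter around a smooth strain that keeps FLO11 active.

1. Make two independent cis3Δ isolates in the parent and sequence them alongside your three strains, correcting for the extra chromosome.
2. Check that they are smooth and preserve most FLO11 expression, because this control has not been widely validated. Otherwise, try another structural gene.
3. Set aside only changes of similar magnitude in all smooth strains, using the least responsive mutant as your guide.
4. Return genes shared only with flo11Δ to the shortlist. Their behavior is consistent with reduced Flo11, and they may include regulators that help cause smoothness.
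5. Test the repressed regulators for rescue, and include a construct that restores FLO11 expression.

Until the new control is ready, do not reject a candidate merely because it also changes in flo11Δ.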